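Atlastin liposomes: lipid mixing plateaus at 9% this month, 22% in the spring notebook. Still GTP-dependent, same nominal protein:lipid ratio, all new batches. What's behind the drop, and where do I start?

My best bet is that less active atlastin is ending up in the membrane. The nominal ratio hides losses during reconstitution, and fusion depends steeply on surface density. Float the proteoliposomes on a Nycodenz gradient and measure protein and lipid in the top fraction. If incorporation is poor, recheck both stock concentrations and titrate the detergent, since insertion into preformed liposomes works in a narrow window. Use fresh Bio-Beads.

Next comes a less active protein prep, since a small working fraction would still be GTP-dependent. Compare GTPase activity with spring's, look for clipping on a gel, and spin out aggregates. Repurify if it looks worse, bearing in mind that normal hydrolysis doesn't prove fusion competence.

The lipids or GTP could also be off. Use fresh PE and PS, and make fresh, neutralised GTP with magnesium in excess. If a second GTP addition restarts mixing, suspect nucleotide depletion or GDP buildup.

Before making anything, compare the raw traces with spring's. Higher starting NBD fluorescence relative to the detergent maximum suggests poorer quenching, from underlabelling or leftover detergent. Confirm the same donor:acceptor ratio, temperature and normalisation too.

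Then do the flotation and, if any spring protein survives at −80 °C, reconstitute it beside the new prep using today's lipids. Recovery to 22% implicates the protein, while two low results point to the shared reagents or reconstitution.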